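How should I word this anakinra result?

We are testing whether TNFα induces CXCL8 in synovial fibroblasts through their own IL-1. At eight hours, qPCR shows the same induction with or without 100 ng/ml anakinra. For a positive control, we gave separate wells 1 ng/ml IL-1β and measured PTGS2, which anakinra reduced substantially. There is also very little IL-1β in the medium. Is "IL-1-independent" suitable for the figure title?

Not yet, because you have shown blockade only for PTGS2. CXCL8 might saturate at a much lower dose, and tens of picograms of IL-1β per milliliter can suffice for a sensitive gene. Run an IL-1β dilution series down to baseline CXCL8. Next, titrate anakinra against a dose that maximally induces CXCL8 and covers likely endogenous exposure. Repeat the TNFα experiment using a nontoxic concentration that brings CXCL8 itself near baseline in that control. For now, write: "Anakinra did not lower induction, but blockade of CXCL8 was unverified, so IL-1 involvement remains possible."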